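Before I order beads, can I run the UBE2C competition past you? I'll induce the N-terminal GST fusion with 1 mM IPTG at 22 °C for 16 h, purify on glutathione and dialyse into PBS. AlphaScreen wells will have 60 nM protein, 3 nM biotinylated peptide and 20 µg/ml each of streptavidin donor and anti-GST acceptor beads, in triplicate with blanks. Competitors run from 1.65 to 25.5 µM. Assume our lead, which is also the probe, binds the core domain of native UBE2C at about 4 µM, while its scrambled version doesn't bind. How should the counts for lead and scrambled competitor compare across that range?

The first thing I notice is that both partners are far below the 4 µM dissociation constant. With 60 nM protein, only about 1.5% of the probe would be bound in solution, which is roughly 45 pM of complex. Is that enough to see? For AlphaScreen it normally is, because each bead carries many copies of its partner, so weak contacts cooperate to hold bead pairs together, and the chemistry amplifies the signal. The GST is also on UBE2C's flexible N-terminal extension, so the core should remain accessible.

Those low concentrations actually simplify the competition. Neither partner appreciably depletes the competitor, and the probe is too dilute to shift the midpoint by ordinary competition. As a first approximation, the fraction of blank-subtracted signal remaining is 1/(1 + competitor/4 µM).

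That gives roughly 70% of the uncompeted signal at 1.65 µM lead, 50% at 4 µM, 30% at 10 µM and 14% at 25.5 µM. Multivalent contact between beads can move the midpoint or steepen the curve somewhat, so treat those figures as estimates and report the fitted value as an IC50.

The scrambled peptide has no way to occupy the site, so its counts should stay near the no-competitor level throughout. You should see a flat scrambled line and a steadily falling lead curve, with the lead roughly sevenfold lower at the top dose. I'd order the beads.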